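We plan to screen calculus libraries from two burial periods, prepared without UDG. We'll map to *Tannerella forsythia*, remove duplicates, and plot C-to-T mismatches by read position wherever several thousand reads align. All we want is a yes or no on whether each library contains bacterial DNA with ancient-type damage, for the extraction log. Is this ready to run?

You are using one reference on mixed communities, so different libraries may be represented by different organisms. That can create false contrasts, as when plasma cut from different positions on a separation strip gives different protein yields.

It may well happen here. Ancient calculus often includes *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks prtH and forsylisin. Anyone interpreting SNPs or missing genes needs assembly and average nucleotide identity first, or may infer a spurious gain of virulence.

To mislead you, though, the swap would have to change your answer, and you ask only whether damaged bacterial DNA is present. Either species qualifies. Sequence divergence scatters mismatches along reads, whereas deamination concentrates C-to-T changes at their ends. Go ahead and map, look for that terminal rise, and log the result.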